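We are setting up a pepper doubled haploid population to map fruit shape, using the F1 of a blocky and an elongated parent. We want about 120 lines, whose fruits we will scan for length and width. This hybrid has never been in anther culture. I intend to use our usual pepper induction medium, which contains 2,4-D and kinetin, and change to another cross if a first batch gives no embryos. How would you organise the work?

Give the first batch two induction media, because failure on one need not be the hybrid's limit. In some eggplant × Solanum elaeagnifolium backcrosses, anthers that merely callus on standard 2,4-D and kinetin medium form embryos on a low-sucrose zeatin riboside medium. Whether pepper does likewise is an open question, but a few plates cost less than a new cross.

Start by staining microspores from several anther sizes to find the size richest in the vacuolate stage. The eggplant length of 5.5–6 mm is no guide for pepper.

Prepare your usual medium and one with 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Make it exactly so. The eggplant response might come from the lower sugar or the absence of 2,4-D, so simply adding zeatin riboside to your medium would not test it.

Place half of each bud's anthers on each medium, and treat them identically. Your pepper routine will do. If you need a starting schedule, a workable eggplant one chills buds at 4 °C for 24 hours, incubates plates in darkness at 35 °C for eight days, and continues at 25 °C under 16 hours of diffuse light. Subculture is every 15 days on 4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Cotyledon-stage embryos then go onto the MS recipe with zeatin riboside omitted.

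Count anthers with embryos and anthers with callus separately after one month and two, and save callus that emerges from inside. Check regenerants by flow cytometry and markers. A diploid that retains the F1's heterozygosity does not belong in your map.

If the new medium delivers more microspore-derived embryos, adopt it and plate at least 120 times the anthers you needed per confirmed doubled haploid. If it does not, stay with your usual medium and try regenerating the callus before you change crosses.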